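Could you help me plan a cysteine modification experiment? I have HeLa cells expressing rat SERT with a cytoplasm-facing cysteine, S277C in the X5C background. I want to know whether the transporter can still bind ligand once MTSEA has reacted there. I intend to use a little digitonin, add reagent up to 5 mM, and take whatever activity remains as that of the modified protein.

The usual approach keeps detergent low and trusts excess reagent to finish the reaction, but it leaves unmodified transporter in poorly permeabilized cells. At 10–15 μg/mL digitonin, even 5 mM MTSEA removes only about half of binding, although full modification abolishes it. Omitting detergent will not help, because MTSEA does not detectably modify this site in intact cells within 15 minutes.

Use 25 μg/mL digitonin. That nearly eliminates uptake, so measure ASP+ binding, which retains more than half its signal.

Apply 1 μM to 5 mM MTSEA with the digitonin for five minutes at 22 °C and wash. Add 10 μM ASP+ for five minutes, rinse quickly three times, and image the membrane, excluding intracellular fluorescence. Subtract the background in 10 μM fluoxetine, then normalize to cells given digitonin without MTSEA.

Treat the X5C parent alongside, expecting inhibition a few hundred times slower. Judge the modified protein from the 25 μg/mL curve, and treat any leftover binding first as a sign that reagent has not reached every transporter.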